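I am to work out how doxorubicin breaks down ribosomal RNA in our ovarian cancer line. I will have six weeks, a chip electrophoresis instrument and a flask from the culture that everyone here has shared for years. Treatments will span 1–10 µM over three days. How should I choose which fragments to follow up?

Everything will rest on one old stock that I am assuming is normal. Such stocks pick up traits that get attributed to whatever is being tested. An inherited yeast strain can cap growth, possibly through old chromosome rearrangements, and make weak and strong enzymes seem equal.

My culture's equivalent could be Mycoplasma. I would naturally choose the sharpest bands, but infection can produce exactly those in treated cells, and I might spend six weeks on them. Clean cells typically respond with a smear.

So sharp bands get no interpretation until I have run Mycoplasma PCR on the cultures that gave them. If it is positive, I will repeat with clean cells and drop any bands that vanish. I will keep the diffuse fragments in the analysis, checking that they increase with exposure while controls extracted alongside stay intact.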